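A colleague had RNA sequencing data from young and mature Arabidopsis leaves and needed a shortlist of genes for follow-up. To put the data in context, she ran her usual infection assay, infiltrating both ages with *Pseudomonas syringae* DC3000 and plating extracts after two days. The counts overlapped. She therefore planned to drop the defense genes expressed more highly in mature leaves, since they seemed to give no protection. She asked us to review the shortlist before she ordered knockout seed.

Keep those genes for now. The assay establishes only that DC3000 grows equally at both ages. This strain can overcome extra resistance in mature leaves, probably because its coronatine activates jasmonate signaling and weakens salicylic acid defenses even after entry. The shortlist should rest mainly on a strain lacking coronatine.

1. Obtain an existing coronatine-deficient (cor−) mutant and run it alongside its wild-type parent. This is the essential change, because more wild-type replicates cannot recover a fully masked difference.
2. Grow plants for five to seven weeks in short days. Take both ages from the same plants, beyond leaf ten.
3. Choose young leaves still dividing over more than half their area, as judged with a cyclin B1 reporter. Exclude those that are merely expanding. Mature leaves should be full-sized without senescence.
4. Syringe-infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂, and verify that starting counts agree.
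5. After 48 hours, collect eight samples per age and strain, pooling four discs from separate leaves in each. Perform three independent experiments, adjusting replication from a pilot.
6. For each strain, calculate D, the mean log₁₀ CFU/cm² in young leaves minus that in mature leaves, with its confidence interval. Test the age × strain interaction.
7. Separately, measure PR1 expression 24 hours after spraying water or 50 µM benzothiadiazole, a salicylic acid analogue. Expect stronger induction in mature leaves.

If D is positive for cor− and near zero for the parent, mature leaves have additional resistance, and the defense genes remain reasonable candidates. Do not narrow them to NPR1 targets, since the age difference can persist without NPR1.

The mechanism is unproven and other groups' results are mixed, so she should see whether the pattern holds in her plants before placing the order.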